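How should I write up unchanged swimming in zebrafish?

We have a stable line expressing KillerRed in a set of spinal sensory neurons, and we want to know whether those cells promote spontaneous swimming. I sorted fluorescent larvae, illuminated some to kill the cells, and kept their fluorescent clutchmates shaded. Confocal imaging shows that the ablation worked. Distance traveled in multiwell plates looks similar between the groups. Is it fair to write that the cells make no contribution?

Not yet. You first need the clutchmates you sorted out. If carrying KillerRed already impairs these cells, shaded and ablated fish could swim equally poorly. Neither good confocal images nor additional clutches would reveal that.

The precedent is miniSOG in worm touch neurons, which can slow crawling even in the dark. Detecting that takes transgene-free controls and suitable conditions, namely undisturbed hermaphrodites on food. The evidence is inconsistent across labs and doesn't establish a problem in fish, so check directly:

1. Find conditions that expose reduced swimming. Standardize age and time of day, allow settling, and avoid vibration, temperature drift and stray activating light. Include a known sluggish control, ideally one defective in the same pathway.

2. Split carriers and confirmed noncarrier clutchmates into illuminated and shaded groups. Sort and mount them identically, and mix the groups on each plate.

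3. Calculate the baseline difference in distance, T = shaded carriers − shaded noncarriers. This matters most. An intact escape response is no substitute for measuring spontaneous swimming.

4. Calculate the light effect, L = illuminated noncarriers − shaded noncarriers, and the added ablation effect, A = illuminated carriers − shaded carriers − L. Obtain confidence intervals that allow for clutch, plate and day. A wide interval around zero does not establish a normal baseline.

5. If T is clearly negative, an A near zero cannot show that the cells are unnecessary. Nor does T prove they matter, since the insertion or linked background could slow the fish. Repeat with another founder or a dimmer line.

6. Seek confirmation through acute ACR1 silencing, comparing green light (about 520 nm) with red (630 nm). Check that line's baseline and include nonexpressing fish, because larvae see both colors. Zebrafish make their own retinal, so the no-retinal control used in worms doesn't carry over.

If both carrier groups swim like noncarriers and your sluggish control is detectably slow, you can report an informative null for those conditions.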